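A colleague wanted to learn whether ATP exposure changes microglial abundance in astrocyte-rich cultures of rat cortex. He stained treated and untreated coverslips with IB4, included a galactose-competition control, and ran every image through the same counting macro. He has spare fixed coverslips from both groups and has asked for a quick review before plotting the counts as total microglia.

Counting IB4-positive objects is customary, but it can overlook ramified microglia against astrocytes, particularly in untreated cultures. Cells that merely round up and brighten would then look like additions. His galactose control tests specificity and cannot expose omissions. He should stain the spares for Iba1, IB4 and nuclei, plot all nucleated Iba1-positive bodies as the total, and list round, lectin-bright cells separately. Because support for this problem is qualitative, he should also score untreated fields by lectin alone, then check how many more cells Iba1 reveals.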